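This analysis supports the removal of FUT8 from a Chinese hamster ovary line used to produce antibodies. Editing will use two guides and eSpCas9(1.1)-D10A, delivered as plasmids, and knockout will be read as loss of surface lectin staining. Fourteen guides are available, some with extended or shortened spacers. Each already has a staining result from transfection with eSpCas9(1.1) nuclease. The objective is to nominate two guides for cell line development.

A guide that gives little knockout with a high-specificity nuclease can still work well in a pair with the matching D10A nickase. We will therefore exclude none of the fourteen on nuclease activity or spacer length.

All opposite-strand, PAM-out pairs up to roughly 100 bp apart will be tested directly with eSpCas9(1.1)-D10A, giving each guide several partners where possible. Three independent transfections at constant total DNA will include non-targeting and single-guide nickase controls. Single nicks should give little knockout and will not inform the ranking.

Each well will be scored as (lectin-negative fraction on day 10 − non-targeting background) / transfected fraction on day 3. Replicate variation will define ties, and a guide will be dropped only when all its pairs are clearly outperformed. Leaders will be repeated and sequenced across both nicks. We will nominate the best reproducible pair, breaking ties by predicted off-targets.

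The supporting evidence comes from a few targets in human cells. Plotting pair scores against our nuclease results will show whether weak guides are rescued in this hamster line.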